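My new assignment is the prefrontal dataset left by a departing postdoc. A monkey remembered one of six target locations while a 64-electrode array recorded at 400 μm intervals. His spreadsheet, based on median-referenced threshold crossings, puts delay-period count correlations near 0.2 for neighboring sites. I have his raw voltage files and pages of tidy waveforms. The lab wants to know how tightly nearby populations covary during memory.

Before quoting that number, I need to know whether neighbors are counting the same background deflections. That can happen at this spacing, because median referencing leaves whatever only part of the array shares. His waveforms could look tidy either way.

Timing will tell me more. Against a partner firing at 15 spikes/s, about 1.5% of crossings should land within ±0.5 ms by accident. If many pairs sit well above their chance level, I have to whiten across channels and threshold again.

From the high-passed, referenced traces X, I'll get the covariance C and its symmetric inverse square root, W = (C + εI)^(−1/2), keeping ε small. That first pass only serves to find events over 3σ in WX. I'll leave those stretches of X out of a second covariance estimate, whiten the full traces with the updated W, and try a threshold of −6 background standard deviations.

I can't predict how far 0.2 will move, since the size of this bias is poorly documented. I'll confirm that coincidences approach chance and compare old and new correlations at matched rates.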